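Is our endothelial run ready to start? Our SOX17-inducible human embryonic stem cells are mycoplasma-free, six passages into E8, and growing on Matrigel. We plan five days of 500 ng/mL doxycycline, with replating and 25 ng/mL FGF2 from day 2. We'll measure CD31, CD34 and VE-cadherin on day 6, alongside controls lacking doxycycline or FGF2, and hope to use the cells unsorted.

You are taking cells straight from routine culture into a fixed procedure, and earlier conditions can leave a lasting mark on performance. Cereal leaves, for instance, reveal winter hardiness better after weeks of natural frost, possibly because their membranes have changed.

For that to cost you purity, the cells would need an unfavourable history. In this method, that means skipping adaptation to albumin-free E8, which on limited evidence leaves about 50–65% CD31+CD34+ cells instead of about 90%, for unknown reasons.

Your six passages in E8 already provide the recommended preparation. Go ahead with the stock you have: start doxycycline on day 0, replate at lower density with FGF2 on day 2, and stain on day 6 as planned.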